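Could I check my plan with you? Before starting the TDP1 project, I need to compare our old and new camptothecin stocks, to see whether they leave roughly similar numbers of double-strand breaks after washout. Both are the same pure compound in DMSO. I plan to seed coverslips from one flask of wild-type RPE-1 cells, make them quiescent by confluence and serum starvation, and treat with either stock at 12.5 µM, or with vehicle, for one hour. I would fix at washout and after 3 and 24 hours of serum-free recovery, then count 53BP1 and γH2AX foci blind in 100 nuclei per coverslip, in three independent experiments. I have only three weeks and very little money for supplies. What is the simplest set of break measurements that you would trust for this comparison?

Foci report a cell's response to breaks, so we should ask whether the two stocks could produce similar foci from different amounts of damage. That would worry us with different drugs, since one might inhibit damage signalling or linger after washout. Here we have the same pure compound in cells from one flask, so the relationship between breaks and foci should be shared. The likeliest effects of age, precipitation or lactone hydrolysis, would mainly lower the effective dose, which is part of what we are testing.

Could replication confuse the counts? Cells that escape quiescence can give intense γH2AX with camptothecin, but confluence and starvation should make them rare, and equally so in both arms. The remaining cells still acquire transcription-associated breaks, and the vehicle coverslips will show whether that signal clears background.

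We could also get a false match because repair has finished. That is plausible at 24 hours, but the washout and 3-hour samples cover the period when we expect damage to be visible.

Finally, 12.5 µM might lie near the response plateau, hiding a modest loss of potency. That would matter if we were certifying concentration, but we are asking whether the stocks leave similar damage at our working dose. Foci in quiescent cells should be few enough to count individually, so a counting ceiling is unlikely. Neutral comets or pulsed-field gels would cost time and probably be too insensitive at these break numbers.

So we should run the 53BP1 and γH2AX counts as planned, with no additional break assay, comparing the stocks within each of the three experiments. We can expect a clear rise at washout, fewer foci at 3 hours and near-background counts at 24 hours, with similar curves unless the old stock has deteriorated substantially. I am confident this is enough for a rough comparison at this dose.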